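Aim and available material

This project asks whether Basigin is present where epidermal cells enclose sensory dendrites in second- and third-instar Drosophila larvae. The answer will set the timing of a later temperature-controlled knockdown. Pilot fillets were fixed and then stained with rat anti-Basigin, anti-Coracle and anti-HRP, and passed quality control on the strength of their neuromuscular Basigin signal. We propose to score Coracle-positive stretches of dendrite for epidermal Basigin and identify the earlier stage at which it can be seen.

**Eligible data.** Only fillets exposed to anti-Basigin before fixation will be scored. The pilot images will be excluded because prior fixation can eliminate detectable epidermal signal while sparing neurons and neuromuscular junctions. Our original quality criterion would thus admit false negatives and could lead us to schedule the knockdown too late.

**Preparation.** Immediately after dissection, living fillets will spend 15 minutes at room temperature in primary diluted in detergent-free saline. We will titrate from 1:100, judging by the epidermis. Three 3-minute washes in PBS will be followed at once by 18 minutes in 4% paraformaldehyde, gently shaken at room temperature.

Subsequent washing, permeabilization and blocking will use Tween-20 at a provisional 0.3%. We will then add anti-HRP to trace dendrites and anti-Coracle to locate enclosure, apply secondaries, wash and mount. Triton X-100 will be excluded throughout because the rat antibody is reported to need Tween. Merely repeating the pilot in Tween would not recover the missing signal.

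**Quality control.** Every batch will contain fixed-first and no-primary fillets, acquired with unchanged microscope settings. Acceptance will require epidermal border labeling above the no-primary background in live-labeled reference larvae. Neuromuscular brightness will play no part in acceptance.

**Scoring and attribution.** We will record Basigin as detected or undetected on each Coracle-positive dendrite segment. Overlap cannot identify the contributing cell, so we will also examine tagged Basigin expressed solely in epidermis and test whether constitutive epidermal knockdown removes the staining. Independent GFP traps will provide a check on antibody-induced clustering, although tags may themselves affect localization.

**Decision and limits.** Timed knockdown will begin before the earliest stage with confirmed labeling. Because the method has only qualitative support from one antibody and misses intracellular pools, we will not interpret intensity as total protein or a negative stage as proof of no expression.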